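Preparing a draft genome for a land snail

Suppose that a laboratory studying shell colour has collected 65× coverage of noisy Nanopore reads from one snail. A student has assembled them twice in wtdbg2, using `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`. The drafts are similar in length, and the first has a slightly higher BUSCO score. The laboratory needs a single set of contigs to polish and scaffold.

Keeping only the higher scorer may waste useful sequence. These settings use ordinary and homopolymer-compressed k-mers respectively, and the resulting drafts can recover different genes and break in different places. Run BUSCO identically on both, list the identifiers complete only in the weaker draft, and align the drafts to find bridged breaks. If the weaker one adds genes or joins, combine them in quickmerge with the more complete draft as query. Benefits are not guaranteed, so retain the merge only if, at equal polishing, it improves completeness and contiguity without inflating duplication or size.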